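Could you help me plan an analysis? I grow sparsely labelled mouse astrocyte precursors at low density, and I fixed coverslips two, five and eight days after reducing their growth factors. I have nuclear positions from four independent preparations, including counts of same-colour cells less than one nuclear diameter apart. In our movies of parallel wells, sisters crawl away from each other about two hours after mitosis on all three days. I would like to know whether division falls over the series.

Most people would begin by plotting the percentage of cells in close pairs against time, and for your cultures that is the right choice.

That reading fails when pairs last longer as the system matures. In postnatal mouse cortex, sister astrocytes separate less just as division subsides, so about a fifth of labelled cells remain paired despite very little proliferation. Your movies show sisters parting after the same short interval on every sampling day. Old pairs therefore do not accumulate, and the count follows recent division.

1. Apply one distance cutoff to all coverslips, with the collection day concealed from the scorer.
2. Calculate 100 × labelled cells in close pairs / all labelled cells scored.
3. Average the coverslips within each preparation and day, then compare days using the four preparations as replicates.
4. For an approximate rate in divisions per cell per hour, divide the number of pairs by the number of labelled cells, and then by two hours.

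If the paired percentage drops, you can conclude that division has slowed.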